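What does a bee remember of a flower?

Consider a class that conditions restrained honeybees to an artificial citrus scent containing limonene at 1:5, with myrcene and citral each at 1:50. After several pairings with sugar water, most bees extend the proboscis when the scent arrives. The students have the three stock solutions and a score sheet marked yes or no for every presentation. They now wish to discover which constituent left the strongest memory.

Presenting the three stocks seems natural, but a bee can score no higher than yes. When the stimulus is intense, both weak and strong memories reach that limit. A faint stimulus separates them, because it tends to work only when well learnt.

Divide the lowest training concentration by ten, giving 1:500 here, and offer all constituents at that strength before moving to 1:50 and 1:5. Keep tests unrewarded, randomise their order at each strength, and insert briefly rewarded presentations of the full scent. Untrained bees should first prove able to learn and distinguish the constituents at 1:500.

Among bees still answering the full scent, look for a constituent that retains its response as the others decline. Report proportions, with Cochran's Q followed by McNemar comparisons against the scent at 0.05 divided by the number of comparisons. Rotating the dominant constituent, and including equal proportions, shows whether abundance explains the advantage.

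The tenfold rule has a slender basis, and complex blends may need no extra dilution. Rehearse it locally, weakening the odours if all match the full scent and strengthening them somewhat if none works.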